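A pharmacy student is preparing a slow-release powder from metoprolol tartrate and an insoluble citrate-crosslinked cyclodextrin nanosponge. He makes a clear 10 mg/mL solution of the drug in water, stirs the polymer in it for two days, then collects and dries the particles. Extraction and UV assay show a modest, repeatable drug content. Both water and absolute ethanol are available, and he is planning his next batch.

Question 1. Most people would simply load from water again. Is that sensible?

Yes. He should repeat the soak, collect and dry the particles, and assay them as before. Percentage loading is 100 × drug mass / carrier mass, with the denominator stated.

Question 2. When would ethanol be worth trying, and does that apply here?

It can help when a drug barely dissolves in water, apparently because undissolved material cannot enter the network. A strong ethanol solution then supplies far more drug, which can outweigh weaker cavity binding if the polymer tolerates the solvent. His aqueous solution was already clear at 10 mg/mL. All the drug was available, so there is no shortage for ethanol to remedy. He also kept the particles, so no settled product was thrown away.

Question 3. How should he interpret the modest content?

He should accept it as what this polymer retains under these conditions. He can go on to the usual release test, including a physical mixture of the same composition, because extraction also counts drug dried onto the surface.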